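Counting lateral roots is meant to reveal how a treatment changes branching. After seedlings are transferred to the inhibitor fluridone, however, branching rises on existing root and falls on new growth, so a whole-root count can show nothing.

Measuring the stored lipid Gb3 is meant to rank enzyme treatments in Fabry mice. In kidney, its hydroxylated forms barely respond, and including them compresses treatment differences. Each total conceals a strong response in one portion.

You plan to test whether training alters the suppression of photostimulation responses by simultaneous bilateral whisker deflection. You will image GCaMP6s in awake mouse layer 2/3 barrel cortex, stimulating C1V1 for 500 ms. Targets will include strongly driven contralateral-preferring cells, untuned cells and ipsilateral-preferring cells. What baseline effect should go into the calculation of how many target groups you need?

A single baseline would lump unlike parts together, weakening any effect that only some possess.

| Total | Part that falls | Part that masks it |
|---|---|---|
| Root count | New growth | Old root, which rises |
| Kidney Gb3 | Non-hydroxylated forms | Hydroxylated forms |
| Response relative to linear sum | Untuned and ipsilateral cells | Well-driven cells |

The neurons resemble the kidney more closely, since they dilute without opposing. Pooling would understate the suppression, and a shift in target composition could masquerade as learning.

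The last row is an observation with thin support and no known cause. Well-driven, contralateral-preferring cells reach about the sum of their separate responses, so enter zero shortfall for them. For the others, start at 0.1 ΔF/F, with a standard deviation of 0.07–0.11 across groups, and calculate power for smaller effects too. Refine each class's figures in a pilot interleaving light, whisker, combined and blank trials.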